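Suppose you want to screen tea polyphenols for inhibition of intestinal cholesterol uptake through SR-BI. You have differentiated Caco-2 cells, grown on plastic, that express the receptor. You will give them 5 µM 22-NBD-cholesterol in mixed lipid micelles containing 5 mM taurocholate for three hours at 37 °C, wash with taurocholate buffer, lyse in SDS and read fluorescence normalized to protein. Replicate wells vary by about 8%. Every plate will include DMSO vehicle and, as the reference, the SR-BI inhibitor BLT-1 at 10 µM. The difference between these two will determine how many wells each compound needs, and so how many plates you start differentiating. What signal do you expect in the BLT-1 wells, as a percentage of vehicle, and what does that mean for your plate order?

The cells express SR-BI, and 10 µM BLT-1 should be ample to block its lipid transfer. It is tempting to expect about half the vehicle signal, in which case 8% variation would make triplicates sufficient.

But suppose the plates came back with the reference barely below vehicle. Micelles might sequester some inhibitor, although this dose leaves a generous margin. Growth on plastic is not a strong objection, since the apical surface is exposed and you are measuring uptake. The taurocholate wash should remove loosely attached probe, and protein normalization should handle modest differences in cell number.

The probe itself is harder to excuse. The NBD group makes the molecule more polar than cholesterol, so it leaves micelles and enters membranes much more readily without a transporter. Bile salt micelles keep delivering it to a large brush border, and three hours at 37 °C gives it time to spread into internal membranes and lipid stores. The lysate counts all of this, whatever the route. Moreover, SR-BI speeds movement down a gradient, so blocking it matters less as the cells approach equilibrium. BLT-1 could therefore inhibit the receptor completely while removing only a small part of the fluorescence. With this probe and incubation, I think that is likely, although labs differ on how much of its uptake depends on SR-BI.

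Now work out the cost. For 80% power at the usual 5% significance level, the wells per group are about sixteen times the squared ratio of noise to difference. With 8% noise, a ten-point drop needs about ten wells. A polyphenol blocking half of that component gives a five-point drop and needs about forty, before allowing for multiple compounds. That is only one or two compounds per 96-well plate, and any much larger drop would suggest micelle disruption or quenching rather than SR-BI inhibition.

My forecast is that BLT-1 wells will read about 90% of vehicle, plausibly anywhere from 80% to 100%, which is too narrow for a practical screen. Hold the full order and differentiate one pilot plate, with 24 wells each of vehicle and BLT-1. Scale up only if the gap reaches roughly 30 points. I am fairly sure the window will be small, though less sure of its exact size.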